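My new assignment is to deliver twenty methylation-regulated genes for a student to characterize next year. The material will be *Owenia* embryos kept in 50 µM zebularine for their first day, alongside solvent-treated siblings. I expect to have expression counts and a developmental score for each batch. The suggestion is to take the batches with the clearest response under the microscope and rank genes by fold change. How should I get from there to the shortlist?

A quick ranking could hand the student twenty markers of delayed development labeled as methylation targets. This treatment leaves most *Owenia* larvae patterned but underdeveloped, while lowering methylation by only roughly 4%. Picking the most affected batches selects for harm and tells me nothing certain about demethylation.

First, I need to establish what the treatment removes. I'll pilot several doses of zebularine and GSK-3484862 at our stage, each with its solvent control. The latter demethylates *Nematostella* without visible injury, but I can't assume that for a worm.

Second, I'll score cleavage, gastrulation, survival and organ formation, keeping disorganized embryos and patterned larvae in separate columns.

Third comes the measurement on which the whole shortlist rests. Replicate batches will get shallow enzymatic methyl sequencing, with unmethylated and methylated spike-ins as conversion controls. I'll report control minus treated in percentage points and as a fraction of control.

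Fourth, I'll choose a condition. If none loses methylation, I change compound, dose or timing, however odd the larvae look. If loss comes with stunting, toxicity confounds the ranking and I need a second method. If loss comes with normal growth, I size the main study for that loss and measure methylation there too. A small, scattered decline may produce no significant differentially methylated regions, so I shouldn't promise one per gene.

Fifth, I'll check whether each responding gene was methylated in controls. That takes enough control coverage to read individual loci. A gene with no methylation to lose is a poor candidate for a direct target.

Finally, I'll seek independent support, such as genetic disruption of the methylation machinery. Until then, these genes remain drug-responsive candidates. I'll commit to the pilot now and release no shortlist until I have a measured loss.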